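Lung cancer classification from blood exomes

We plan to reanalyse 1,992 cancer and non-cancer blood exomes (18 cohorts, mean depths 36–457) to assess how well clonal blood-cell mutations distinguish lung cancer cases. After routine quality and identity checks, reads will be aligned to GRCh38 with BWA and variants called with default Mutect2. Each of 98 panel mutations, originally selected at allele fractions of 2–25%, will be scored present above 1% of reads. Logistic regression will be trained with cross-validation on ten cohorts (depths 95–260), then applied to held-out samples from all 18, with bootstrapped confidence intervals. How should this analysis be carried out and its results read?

Your scoring rule assumes enough reads to distinguish a small clone from nothing. Mutect2 was built mainly for tumours with appreciable mutant fractions, and a 1% cutoff belongs to deep targeted sequencing. At 36×, a 2% clone yields about 0.7 mutant reads on average and none about half the time. Taking three reads as a rough calling requirement, detection is about 4% at 36×, 30% at 95×, 90% at 260× and 99% at 457×. A 25% clone is nearly always found. Below 100×, a single read already exceeds 1%, so the cutoff does not equalise sensitivity, and applying it to raw counts would admit errors.

This is large enough to matter even within your training range. If depth or capture kit tracks cancer status across cohorts, the model can learn sequencing practice as though it were disease. Even without that association, shallow samples will lose mutations and drift towards the mutation-free prediction. Held-out samples from the training cohorts share these biases, and bootstrapping will not reveal them.

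Mutect2 also works best with a matched normal, which you lack. Germline leakage should be modest for a panel selected at 2–25%, but recurrent mapping and library artefacts occupy that range and need filtering.

I would tabulate depth at each of the 98 sites by cohort and status, then downsample to a common site depth and retrain, excluding samples too shallow for the fractions of interest. Require several good supporting reads, apply FilterMutectCalls with artefact screening, and treat inadequate coverage as missing. Validate by leaving out whole cohorts, compare against a model using only depth, kit, age and smoking, and report the eight unseen cohorts separately. As planned, pooled accuracy cannot be read as cancer discrimination, and poor results in shallow cohorts would not refute it. Trust only separation that survives among comparably sequenced cases and controls.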